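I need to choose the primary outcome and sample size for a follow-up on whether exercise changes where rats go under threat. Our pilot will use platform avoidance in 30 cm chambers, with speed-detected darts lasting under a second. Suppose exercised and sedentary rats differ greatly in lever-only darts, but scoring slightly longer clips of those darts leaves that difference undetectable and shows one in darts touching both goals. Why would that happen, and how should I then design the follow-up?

This kind of shift is a known feature of darts in your task. Including a second on either side can remove a large single-goal difference from detection and bring another forward. Longer clips can only preserve or add zones, so some lever-only darts become both-goal darts, while some that touched neither acquire a goal.

What the rats are doing to produce it remains open. The detector may be catching just the quickest portion of a lever-to-platform run. Alternatively, a longer clip may combine a dart at the lever with a separate platform visit. Your two scorings cannot decide between these.

Designing around either scoring alone could commit a whole cohort to a result that depends on clip length. I would proceed as follows.

1. Freeze the pilot's dart list and zone outlines, so that only the amount of track varies.

2. Record lever only, platform only, both or neither between each onset and offset.

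3. Record the same categories from 1 s ahead of onset to 1 s past offset.

4. Compute each rat's shares and estimate the exercise effect, with its confidence interval, under both scorings. Include the neither category, where a difference can persist.

5. Watch any darts you want to describe as travel between goals, and accept that description only when the movement is unbroken. A both-goal label is not enough.

6. Report both pilot analyses, naming each conclusion that changes.

7. Define each candidate outcome by its category and its window, and calculate the sample needed for the smallest effect you care about, using that outcome's own between-rat variability.

In the case you describe, register the unextended lever-only share and the extended both-goal share as two primary outcomes, allowing for two tests. Use the larger sample size, and commit to reporting all four categories under both windows.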